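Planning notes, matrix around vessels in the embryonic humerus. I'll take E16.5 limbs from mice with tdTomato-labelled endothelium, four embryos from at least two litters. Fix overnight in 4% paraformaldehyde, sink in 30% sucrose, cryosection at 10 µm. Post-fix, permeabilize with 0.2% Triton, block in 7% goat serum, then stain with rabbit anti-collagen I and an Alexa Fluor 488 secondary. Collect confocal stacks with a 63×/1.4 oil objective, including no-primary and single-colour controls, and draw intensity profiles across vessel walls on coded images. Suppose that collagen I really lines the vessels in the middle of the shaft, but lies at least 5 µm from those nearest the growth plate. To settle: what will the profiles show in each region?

Your comparison depends on telling contact from a 5 µm gap, so I would first consider whether optical blur could close that gap. A 1.4 NA objective gives roughly 0.2 to 0.3 µm lateral and 0.6 to 0.8 µm axial resolution. Even if refractive index mismatch doubled those figures, the gap would remain clear. Chromatic offset between green and red would not necessarily cancel, since its effect depends on the direction of each profile, but it is typically a few tenths of a micrometre at most. Blur only prevents you from distinguishing direct membrane contact from separation by something as thin as a basement membrane.

The regions also differ in their surroundings. The midshaft has more mineralized matrix, whereas the leading vessels meet hypertrophic cartilage, so antibody access and background need not be equal. Could masking create a false gap, or autofluorescence a false lining? Mineralization is still modest at E16.5, a 10 µm section exposes the vessel walls directly, and newly deposited collagen around them should be accessible. Your no-primary control, viewed in both regions, will reveal signal from mineral or red cells, and the single-colour controls cover bleed-through. These differences may change peak heights, but are unlikely to move a collagen boundary by several micrometres.

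You should therefore see the difference you expect. In the midshaft, the collagen I peak will lie immediately outside the tdTomato peak and partly overlap it, probably within roughly a micrometre. Near the growth plate, green signal will be close to background at the endothelial wall and rise only about 5 µm or more away, or not at all if the line ends first. Draw the profiles perpendicular to the wall in single optical planes, since projections can superimpose separate structures, and extend them about 15 µm outwards to capture the gap.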